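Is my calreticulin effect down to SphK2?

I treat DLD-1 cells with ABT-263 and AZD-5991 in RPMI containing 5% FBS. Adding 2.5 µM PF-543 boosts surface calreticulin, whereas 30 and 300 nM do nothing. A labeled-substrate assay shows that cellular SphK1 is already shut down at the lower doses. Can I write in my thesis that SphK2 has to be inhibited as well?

Best answer: Rinse your cells and repeat the treatment in 5% delipidated FBS, focusing on 100 nM PF-543, with ordinary FBS alongside. Serum delivers sphingosine-1-phosphate (S1P), so cells may still get SphK1's product while the enzyme is shut down. Your data therefore cannot establish a need for SphK2 inhibition.

Using submaximal mimetic doses, divide the combination signal by the mimetics-only signal in each medium. Enhancement at 100 nM supports SphK1 inhibition being enough in that medium. The masking explanation is unproven, so check whether restoring albumin-bound S1P suppresses the effect.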